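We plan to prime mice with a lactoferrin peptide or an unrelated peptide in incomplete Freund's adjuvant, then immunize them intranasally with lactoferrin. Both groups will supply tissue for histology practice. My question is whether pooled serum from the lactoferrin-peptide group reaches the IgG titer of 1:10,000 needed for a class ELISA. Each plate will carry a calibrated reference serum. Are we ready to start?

Plate-to-plate drift could upset a fixed cutoff, but the reference serum covers that.

The layout resembles those in which a supposedly neutral treatment sets the baseline, so that any decline it causes masquerades as a gain elsewhere. An unrelated peptide can indeed lower later antibody titers about threefold, even without homology or early immunogenicity. That is why a claim that priming enhances a response needs an adjuvant-only group.

For this to mislead me, though, the control titer has to enter my calculation, and it never does. I'm comparing one serum pool with a fixed requirement. The other mice might well be suppressed, and my pool would pass or fail just the same.

We can start with the groups as planned. I'll titrate the pool beside the reference and accept it if it reaches 1:10,000.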